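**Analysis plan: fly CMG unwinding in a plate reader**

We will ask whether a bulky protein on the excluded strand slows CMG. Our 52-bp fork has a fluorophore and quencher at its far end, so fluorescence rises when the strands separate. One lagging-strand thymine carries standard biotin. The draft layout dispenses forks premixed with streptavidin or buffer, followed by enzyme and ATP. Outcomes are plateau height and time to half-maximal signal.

The primary comparison will use wells in which CMG meets bare DNA. Fluorescence requires both loading and translocation, so the draft layout could lose about half its signal without any slowing of the motor.

We will incubate 5 nM fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, then add saturating traptavidin or buffer. Reading begins at 30°C upon injection of 2.5 mM ATP, excess biotin and single-stranded competitor to prevent reloading. Premixed traptavidin wells will form a third arm.

Traptavidin replaces streptavidin because the latter can leave duplex biotin-dT unaided, which the reader would not reveal. Gel shifts must confirm saturation and retention through a helicase-free biotin challenge matching the run's length and temperature. We will test intact forks, since single strands retain even streptavidin.

Each arm will be compared with buffer wells. A deficit confined to premixed wells will be assigned to loading, an inference from addition order. If a delay survives preloading, we will compare duplex melting with and without protein before calling it steric.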